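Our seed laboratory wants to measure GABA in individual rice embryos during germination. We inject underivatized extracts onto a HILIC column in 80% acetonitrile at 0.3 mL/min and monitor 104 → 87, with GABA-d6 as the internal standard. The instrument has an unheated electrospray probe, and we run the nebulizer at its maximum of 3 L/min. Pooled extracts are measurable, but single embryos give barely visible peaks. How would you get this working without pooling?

Before changing the extraction, find out whether most of your GABA signal is at m/z 145. That is [M+ACN+H]⁺, the kind of adduct that can dominate when small amines leave an unheated probe in acetonitrile-rich eluent. High nebulizing gas and fast LC flow favor it, so a spray rich in GABA ions could offer almost nothing at 104. I am extrapolating from thin evidence on a different amine, so let your own spectra decide.

1. Record full scans across the GABA peak with the column installed and your normal eluent running. Bypassing the column can exaggerate the proportion at 104.
2. Try nebulizer settings of 1, 2 and 3 L/min and pump flows of 0.1, 0.2 and 0.3 mL/min. Note both intensities and calculate R = intensity at 104 / intensity at 145. If R falls while their sum holds or grows, the signal is changing species, which your present transition cannot reveal.
3. Apply strong drying gas and a hot desolvation line. If R stays well below 1, develop the assay on 145. Further declustering may achieve little, and a much wetter eluent sacrifices HILIC retention. Staying on 104 would call for lower nebulizer and pump flows.
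4. Fragment 145 and look for products of GABA itself, such as 87 and 69. Pick a quantifier and a qualifier that are clean in rice extract. The solvent loss to 104 is less selective.
5. Follow the GABA-d6 adduct at 151. Calibrate on area ratios so that fluctuations in adduct formation largely cancel, and leave the source settings unchanged afterward.
6. Use pooled extracts to compare slopes, matrix factors and concentrations from the two precursors. Retain 104 if it proves better in this matrix.
7. Calibrate down to single-embryo levels. Allowing for endogenous GABA, confirm accuracy within ±20% and a CV of at most 20% there, since signal-to-noise alone does not validate a limit.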